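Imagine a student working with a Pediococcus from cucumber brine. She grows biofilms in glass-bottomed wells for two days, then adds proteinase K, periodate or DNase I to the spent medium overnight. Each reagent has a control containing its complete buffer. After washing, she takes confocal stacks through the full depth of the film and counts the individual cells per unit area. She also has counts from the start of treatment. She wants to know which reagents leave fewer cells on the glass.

Before interpreting a digestion experiment, ask what produced the number. With crystal violet, the signal is roughly biomass times dye bound per unit biomass. Protease or periodate can then make an established film look more abundant, possibly by loosening it so that it takes up more dye while staying attached.

Our student, however, counted cells through the whole film. A cell that has shifted away from its neighbours still counts once. Dye bound per unit biomass does not enter her result, so she can make the ordinary comparison.

First, she averages the fields within each well, and then the replicate wells within each independent culture. The cultures are her units of replication.

Second, for each culture, she divides the treated count per unit area by the count for the matching buffer control. One minus that ratio, multiplied by 100, is the percentage reduction in attached cells.

Third, she estimates a confidence interval across cultures, usually working with log ratios, and allows for having made three comparisons.

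Fourth, she looks at her starting counts. A treated well that ends below the starting value has had a net loss of cells. One that ends between the starting value and a higher control may simply have accumulated cells more slowly.

Then she reads the results at face value. If protease lowers the count, that supports a role for protein in keeping or building the attached population. The same reasoning applies to periodate and sugars, and to DNase and DNA. If a count rises, more cells really were left after washing. If it stays level, she reports no detectable effect under these conditions, and checks that the reagent works in that medium before calling its target unimportant.

She needs no further measurement to see which reagents left fewer cells, because her counts already answer that question.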